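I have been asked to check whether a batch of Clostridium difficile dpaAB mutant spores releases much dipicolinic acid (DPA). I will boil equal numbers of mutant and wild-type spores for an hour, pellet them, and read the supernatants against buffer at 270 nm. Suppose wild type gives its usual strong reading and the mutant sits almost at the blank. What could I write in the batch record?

I should compare the boiled mutant with the blank and take that low reading at face value. The trouble with dpaAB spores comes when A270 is high, because their supernatants can contain something other than DPA that absorbs even before boiling. A high value would need an unboiled partner and terbium fluorescence. But background only adds absorbance, so it cannot make released DPA disappear. Here the mutant would be near the blank, with wild type showing that the assay worked. I would record that this batch released little DPA.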